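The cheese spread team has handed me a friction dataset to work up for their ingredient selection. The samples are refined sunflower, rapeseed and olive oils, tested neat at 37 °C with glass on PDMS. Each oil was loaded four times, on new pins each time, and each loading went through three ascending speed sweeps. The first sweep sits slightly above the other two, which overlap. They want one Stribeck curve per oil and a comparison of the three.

Before setting aside a high first sweep, I should consider whether sliding could have changed the sample. That is a concern in emulsions such as the finished spread, where droplets can apparently coalesce into a fat film and lower later friction. There, the first sweep of a fresh portion is the closest record of the intact food.

These samples are neat oils, fully liquid at 37 °C. They have no dispersed droplets and no emulsion to break, so the third sweep sees the same liquid as the first. The pins, however, were new at every loading, and a small initial shift followed by overlapping curves is what ordinary surface running-in looks like. I will process the data in the usual way.

1. I will plot all the traces and check that the normal load held steady, noting any instrument faults.

2. I will exclude sweep one as running-in for every loading, while keeping it in the archive. Including it would mix the settling of the pins into the oil comparison.

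3. I will average sweeps two and three at each speed to obtain one curve per loading.

4. I will average the four loading curves for each oil and give their standard deviation. My sample size is four, since sweeps sharing a loading are not independent.

5. I will plot friction coefficient against speed on a logarithmic speed axis and compare the oils at the same low, middle and high speeds, judging the gaps against the scatter between loadings.

6. If viscosities at 37 °C are available, I will also plot friction against viscosity multiplied by speed. Curves that collapse together would suggest that viscosity explains most of the difference.

The team will get three settled curves with error bands, along with the load, temperature and exclusion rule. I will label them as ingredient measurements, since they do not establish how a spread made from each oil will behave.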